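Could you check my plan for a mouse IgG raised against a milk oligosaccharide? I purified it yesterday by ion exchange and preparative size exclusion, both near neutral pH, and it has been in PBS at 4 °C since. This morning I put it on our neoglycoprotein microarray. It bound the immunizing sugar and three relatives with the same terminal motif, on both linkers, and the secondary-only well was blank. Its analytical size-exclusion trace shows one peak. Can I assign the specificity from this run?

Yes, you can read this array in the ordinary way.

A selective-looking pattern deserves extra suspicion when IgG has been frozen without a stabilizer or exposed to strong acid during elution. Such handling can create new binding, probably through aggregation or partial unfolding, even when the size-exclusion trace looks normal. Your antibody was purified near neutral pH yesterday and has only been refrigerated, so it has met neither stress. There is no reason to repurify it or add a stabilizer for this experiment.

Go ahead as follows.

1. Inspect the scan and flag spots with dust, scratches or printing faults.
2. Subtract local background, combine the replicate spots, and compare each result with the secondary-only well and any unconjugated carrier spots.
3. Run a dilution series if you have used only one concentration. Rank the glycans where the signals are below saturation, since saturated spots conceal differences.
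4. Line up the four positive glycans with their closest negative relatives. Features shared by the positives and altered in the negatives are your best evidence for the epitope.
5. Compare glycans at similar densities on the carrier, because density affects how well a bivalent antibody holds on.
6. Confirm the assignment independently, for example by testing whether the free oligosaccharide inhibits binding in an ELISA while an unrelated sugar does not.

Your pattern already makes chemical sense. It includes the immunizing sugar, extends to structural relatives and survives a change of linker. Report that the antibody recognizes the shared terminal motif among the glycans tested, and state the antibody concentrations used. Any preference among the four should come from the dilution series.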